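Protein purification is meant to deliver an enzyme with nothing else attached. Yet human UDP-glucose dehydrogenase leaves its bacterial host gripping a metabolite that imitates its natural inhibitor. Ordinary cleanup doesn't dislodge it, so the "uninhibited" enzyme starts sluggishly until it is given a special borate wash.

Stem cell recipes offer a companion puzzle. The growth factor BMP4 is given in two stages to make germ-cell precursors, but certain rhinoceros cells do best with the second dose omitted. The first may have been sufficient, though that is unproven.

Both warn that a sample's history can provide what its label says is missing.

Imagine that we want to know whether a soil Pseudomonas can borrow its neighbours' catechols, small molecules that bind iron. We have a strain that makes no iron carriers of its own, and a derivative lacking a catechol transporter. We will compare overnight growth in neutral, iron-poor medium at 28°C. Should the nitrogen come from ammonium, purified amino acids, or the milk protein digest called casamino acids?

Here too, the comparison needs a starting point free of the thing being tested. The digest, like the enzyme's host or the earlier culture stage, is a possible supplier. It can contain catechol-like compounds that ferry iron into carrier-free staphylococci, letting a parent grow while its transporter mutant fails. If this Pseudomonas accepts them too, which needs checking, borrowed catechols will seem less valuable than they are.

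There is no proven wash for the digest, so start with ammonium, adding purified amino acids only if growth is poor even with iron. Anyone preferring casamino acids should first grow both strains with and without them, adding no catechol, and repeat with about 20 µM ferric chloride. A parent advantage that comes with the digest and disappears with iron suggests that the "no carrier" control contains one. Restoring the transporter gene should then restore the mutant's growth.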